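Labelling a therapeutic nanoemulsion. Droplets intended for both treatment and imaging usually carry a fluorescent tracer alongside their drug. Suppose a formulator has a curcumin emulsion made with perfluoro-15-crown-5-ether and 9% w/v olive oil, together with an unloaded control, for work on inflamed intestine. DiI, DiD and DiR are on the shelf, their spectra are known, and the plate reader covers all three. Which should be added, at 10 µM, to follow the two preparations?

Most people would reach for DiD, reasoning that curcumin, which absorbs near 425 nm, cannot disturb a far-red dye. Yet the curcumin/DiD emulsion should be expected to fluoresce less than its control. Spectra say nothing about how molecules behave when crowded into the same film of oil. Even chemical resemblance is a poor guide, since the closely related DiR keeps essentially its full brightness with curcumin. DiR is therefore the first candidate, while DiI's compatibility remains unknown.

This preference has a narrow basis and needs confirming directly. For every candidate, formulate a pair differing only in curcumin. Match cosolvent, processing and particularly oil, because extra oil itself brightens DiD. Resuspend each emulsion and read triplicates at one gain, from neat through twofold water dilutions to 1:16. Excitation/emission settings are 549/565 nm for DiI, 644/665 nm for DiD and 750/780 nm for DiR.

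Accept a dye if (loaded − blank)/(unloaded − blank) stays at 1 throughout, within the spread of independent batches. Otherwise, each preparation needs its own calibration. Repeat the comparison after any change in composition.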